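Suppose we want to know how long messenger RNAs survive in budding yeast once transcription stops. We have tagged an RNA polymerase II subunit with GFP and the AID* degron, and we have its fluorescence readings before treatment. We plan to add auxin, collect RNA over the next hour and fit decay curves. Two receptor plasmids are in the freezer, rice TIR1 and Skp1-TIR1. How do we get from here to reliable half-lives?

Start by installing plain TIR1 under a medium-strength promoter. Tethering Skp1 sounds as though it should speed ligase assembly, and it helps in fission yeast, but in Saccharomyces cerevisiae it can slow degradation. Expect nuclear clearance in roughly twenty minutes with plain TIR1 and two hours with the fusion. Lingering polymerase would keep making RNA and inflate your half-lives. The price of speed is losing perhaps a third of the protein before auxin. These figures rest on limited reporter evidence, so measure your subunit's disappearance, and fit RNA decay only from that point onward.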